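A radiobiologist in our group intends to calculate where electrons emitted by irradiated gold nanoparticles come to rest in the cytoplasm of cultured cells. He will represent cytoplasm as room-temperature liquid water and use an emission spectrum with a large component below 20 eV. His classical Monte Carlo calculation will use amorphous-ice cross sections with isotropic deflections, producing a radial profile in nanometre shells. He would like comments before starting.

The elastic input needs revising. In simulated liquid water, this setup leaves slow electrons farther out than radiolysis implies, and nanometre shells will resolve the difference. Raising the ice values about twentyfold matches radiolysis but leaves poor fits at low and high energies. This is known for plain water, so he should check separately how well water represents his cytoplasm.

He should first obtain liquid-derived elastic mean free paths and their associated angular distributions, which perform better across the range. The conversion is σ = 1/(nλ), where n = 33.4 molecules per nm³. If he cannot get the angles, the next best choice is the liquid momentum-transfer cross section with isotropic scattering. His ice inelastic values are still usable. Beneath the tabulated energies, he can let elastic values increase toward zero energy and place the vibrational maximum near 1 eV, as fitted to photoinjection.

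He should then provide a switch for transient anion capture, an assumed process in the liquid that also shortens distances at 5–15 eV. One workable choice, tuned to radiolysis, takes a seventh of the gas-phase dissociative attachment cross section and adds autodetachment with an assumed 1.0 nm ejection length and 0.2 nm standard deviation.

Because outcomes vary from lab to lab, he should run both elastic sets in water alone, with that switch on and off. Below 2.5 eV, the reference is photoinjection distance. At 8.0–14.1 eV, it is the radiolysis root-mean-square radius of 6.9–8.3 nm, compared with electron–partner separations that include locally ejected electrons. He should expect only partial agreement there. Above several hundred eV, continuous-slowing-down ranges give an approximate check. Agreement with a tuning target is not validation, and tuned settings favour their original elastic dataset.

If neither set fits, he should revisit energy loss, capture and how distance is scored. If ice fits all three regimes, he can keep it and report the sensitivity. If ice overshoots and liquid comes closer, he should generate the nanoparticle profiles with liquid data.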